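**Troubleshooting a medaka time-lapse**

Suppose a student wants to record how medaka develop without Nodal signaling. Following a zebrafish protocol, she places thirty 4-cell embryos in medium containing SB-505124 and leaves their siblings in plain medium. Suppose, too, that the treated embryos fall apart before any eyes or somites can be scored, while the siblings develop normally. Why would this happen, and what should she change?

Medaka can disintegrate when Nodal inhibitor treatment begins before the blastula stage, even though zebrafish tolerate that schedule. The reason is unknown, and the observation rests on limited evidence from a single strain. Young embryos might be unusually sensitive, or the amount of drug or solvent might be responsible. Siblings in plain medium cannot separate these possibilities. If her question required early inhibition, she would pilot both starting times, each with a matched solvent control. Since she wants only to record the defects, she should repeat the experiment with drug and matched solvent added at blastula, stage 11.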